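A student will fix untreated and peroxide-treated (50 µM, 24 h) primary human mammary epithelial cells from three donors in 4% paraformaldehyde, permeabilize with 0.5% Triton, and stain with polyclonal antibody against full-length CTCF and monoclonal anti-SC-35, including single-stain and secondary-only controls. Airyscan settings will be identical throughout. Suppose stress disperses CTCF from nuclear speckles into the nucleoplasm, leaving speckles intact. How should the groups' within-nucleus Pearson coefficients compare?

Let's follow CTCF from nucleus to pixel. Paraformaldehyde cross-links it before Triton is added, so dispersed protein should mostly stay in the nucleus. If we had permeabilized first, losing a soluble pool would be a serious concern, but here it should be minor.

Next the antibody has to find it. Could stress-induced modifications hide CTCF? They might block an individual epitope, but a polyclonal against the full-length protein recognizes several. We would need most of those masked specifically at speckles to mimic dispersal, which is unlikely. Uniform dimming would barely affect Pearson's coefficient unless the signal approached noise.

Finally, we turn pixels into a correlation. In untreated nuclei, bright SC-35 pixels also carry extra CTCF. After stress, the speckles remain bright but CTCF no longer peaks there, so the channels covary less. Both proteins are scarce in nucleoli, which can leave some positive correlation in either group, but that shared background shouldn't reverse the difference.

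We should therefore see lower within-nucleus Pearson coefficients in peroxide-treated cells than in untreated cells, comparing within each donor. The treated values need not reach zero or become negative, because dispersed CTCF still overlaps the speckles.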